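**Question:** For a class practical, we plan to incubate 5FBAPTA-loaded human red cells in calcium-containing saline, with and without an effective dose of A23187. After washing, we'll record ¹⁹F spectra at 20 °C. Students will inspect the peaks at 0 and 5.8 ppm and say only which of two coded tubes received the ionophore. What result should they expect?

**Best answer:** Those peaks show only some forms of the chelator, and a partial view makes totals read low. Sugar analysts meet this when an enzyme fails to cut certain galactose tips, leaving them uncounted. In red cells at 20 °C, about a third of the chelated calcium is hidden, probably in a protein-associated complex, so measuring uptake calls for washed lysates at 37 °C and a third peak near 7.3 ppm.

That complex will probably form in your cells too. But your students are only identifying a tube, and hiding part of a large increase won't reverse the order.

Expect a clearly larger 5.8 ppm peak and a smaller free peak in the ionophore tube. Run the practical as planned, with two peaks at 20 °C.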